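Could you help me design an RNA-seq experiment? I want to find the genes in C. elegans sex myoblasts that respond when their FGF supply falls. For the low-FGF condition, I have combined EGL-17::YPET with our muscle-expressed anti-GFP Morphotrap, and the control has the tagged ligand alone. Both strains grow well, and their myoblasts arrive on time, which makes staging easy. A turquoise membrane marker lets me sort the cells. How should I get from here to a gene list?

The natural first move is to sort both strains and test for differential expression. You would probably be comparing two normal FGF supplies, because muscle Morphotrap captures no visible EGL-17::YPET, although it traps Wnt. Establish the low-FGF condition first.

1. Replace the nanobody with a single-copy insertion of Pmyo-3>egl-15(5a)::SL2::2x mKate2::PH. The 5A receptor isoform binds EGL-17 and turns muscle into a sink.
2. Image before sorting. Require ligand on muscles near the source in sink animals alone. The existing evidence uses mNeonGreen, so your tag needs this check. Inspect the muscle as well, since an intact receptor could signal.
3. Quantify ligand within myoblast outlines in z-projections, after removing gut autofluorescence. Use only correctly positioned cells, so that distance cannot explain a drop, and compare matched stages by Mann–Whitney test.
4. Score positions. Roughly half the cells should still arrive normally.

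Once depletion is confirmed, sequence independent, stage-matched replicates. Interpret the list as a response to partial depletion in a mixture of arrived and misplaced cells, whose surroundings also differ.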